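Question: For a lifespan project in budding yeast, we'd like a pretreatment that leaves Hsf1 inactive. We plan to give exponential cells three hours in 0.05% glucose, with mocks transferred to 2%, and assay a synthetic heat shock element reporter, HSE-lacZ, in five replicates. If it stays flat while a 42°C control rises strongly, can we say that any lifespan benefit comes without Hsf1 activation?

Best answer: That claim of absence rests on a proxy shown to work only for some other trigger. A transcription factor can turn on different genes depending on how it is roused, so a positive control for one trigger can't certify a negative for another.

Your heated sample would prove that lacZ reports heat. Low glucose could still be activating Hsf1 at other promoters, and you would wrongly cross it off as an explanation for longer life.

There is reason for concern with this very pairing. HSE-lacZ can be poor at reporting starvation despite detecting peroxide, while tagged Hsp26 and Btn2, also good heat reporters, can behave conversely. Separate pathways are probably responsible. Support is limited and labs get differing results, so check directly.

Make separate Hsp26-GFP and Btn2-GFP strains, and follow them alongside lacZ over several hours of low glucose, at OD600 0.2-0.8. Blot against actin and divide by the mocks. A small reproducible rise in any reporter makes activation a candidate, to be tested by mutating that promoter's heat shock elements. If all three stay flat, write that activation was not detected.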